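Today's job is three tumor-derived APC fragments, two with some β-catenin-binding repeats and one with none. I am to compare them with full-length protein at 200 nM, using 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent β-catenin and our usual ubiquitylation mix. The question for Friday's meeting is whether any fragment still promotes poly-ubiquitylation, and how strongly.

A half-active fragment could look dead here, since unrestrained kinases on AXIN1 do so much unaided. My instinct is to reserve CHIR-99021 for a negative control, but omitting the AXIN1 complex serves that purpose. The inhibitor belongs throughout the comparison, no-APC reference included: about 5 µM, with 5 mM ATP, for 30 minutes. Holding GSK3 partly back suppresses unaided conversion most, opening a roughly sixfold window. Those settings may not transfer, so I will first run a dose series on full-length and no APC, then place each fragment's poly-ubiquitylated fraction between those two references.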